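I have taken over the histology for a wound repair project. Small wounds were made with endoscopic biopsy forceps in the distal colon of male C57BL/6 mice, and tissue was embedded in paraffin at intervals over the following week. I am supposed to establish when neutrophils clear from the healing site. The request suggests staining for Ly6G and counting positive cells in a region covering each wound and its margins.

That region will contain a changing amount of epithelium, which worries me. Distal mouse colonocytes express Ly6G in their own right, with no need for inflammation, although the proximal lining has little or none. As absorptive cells return, their signal could make it seem that neutrophils never leave. I cannot subtract an unwounded value, because the biopsy removed the very cells that supply it.

I need neutrophil elastase as an independent marker, together with E-cadherin and DAPI. I will mark epithelial cells first and count elastase-positive cells lacking E-cadherin, checking some for lobed or ring-shaped nuclei. Cells crossing the new epithelium will need scoring by hand. I will match wounds for distance from the anus and divide counts by the length of muscularis mucosae examined, following its original line across any gap.

The protein evidence comes from frozen sections in a small number of female BALB/c mice, so our paraffin material may behave differently. I will first test the panel alongside Ly6G on intact proximal, intact distal and wounded tissue. Intact distal colon should yield almost no neutrophils, however brightly its lining stains.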